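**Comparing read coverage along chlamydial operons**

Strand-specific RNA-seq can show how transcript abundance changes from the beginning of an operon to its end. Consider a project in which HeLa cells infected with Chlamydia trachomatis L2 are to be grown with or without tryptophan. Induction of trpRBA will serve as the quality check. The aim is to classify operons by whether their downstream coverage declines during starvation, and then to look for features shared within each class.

The classification depends above all on how starvation is imposed. Tryptophan-free medium induces trpRBA and, if present from the time of infection, produces persistence. Yet it leaves the 3′:5′ ratio of ytgCR unchanged, although that ratio declines under indolmycin or interferon-gamma. Libraries can therefore pass the quality check while a responsive transcript appears unresponsive. Deeper sequencing cannot recover a change that the treatment never produced.

Settle the treatment with an RT-qPCR pilot before making libraries.

1. Prepare three sets of infected HeLa cultures. Give one complete medium, one tryptophan-free medium, and one tryptophan-free medium with 120 µM indolmycin, an inhibitor of tryptophanyl-tRNA charging.
2. Start every treatment at 8 hours after infection and collect RNA at 28 hours. A shared host line and schedule prevent either from being mistaken for a treatment effect.
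3. In each sample, quantify trpB and two ytgCR regions lying on opposite sides of the gene's three adjacent tryptophan codons. Express the 3′:5′ ratio relative to that in complete medium.
4. Measure the ctl0174 ratio as a negative control. The familiar ompA is unsuitable because it also becomes polarized under this drug regimen.
5. Measure ytgD:ytgA as a positive control for polarity. Its decline differs in mechanism from that within ytgCR and possibly sets in at another level of starvation, so it cannot replace the ytgCR measurement.

The drug treatment works for L2 in HeLa and HEp-2 cells. Its reach beyond those systems remains unsettled, so repeat the pilot if the strain or host changes.

A pilot in which neither treatment reduces the ytgCR ratio calls for troubleshooting before sequencing. A reduction under both shows that medium alone is adequate for this response. Where withdrawal induces trpB but only indolmycin reduces the ratio, include the drug-treated cultures in the sequencing and classify operons from their coverage.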